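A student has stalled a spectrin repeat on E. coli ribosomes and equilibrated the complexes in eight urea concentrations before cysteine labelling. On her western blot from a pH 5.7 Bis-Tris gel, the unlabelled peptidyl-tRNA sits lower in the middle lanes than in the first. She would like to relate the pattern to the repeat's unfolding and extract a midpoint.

The migrating molecule contains both protein and tRNA, so either could account for its position. SDS does not guarantee that urea history is erased: intermediate concentrations can leave peptidyl-tRNA running faster. To separate the contributions, treat incubated aliquots with RNase A. A shortened protein would still run low, whereas a tRNA-dependent difference would vanish. Level digested bands therefore mean that the dip cannot be read as cleavage or a folding transition. It follows that the midpoint must come from intensities: box each lane separately and fit labelled/(labelled + unlabelled) against urea.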